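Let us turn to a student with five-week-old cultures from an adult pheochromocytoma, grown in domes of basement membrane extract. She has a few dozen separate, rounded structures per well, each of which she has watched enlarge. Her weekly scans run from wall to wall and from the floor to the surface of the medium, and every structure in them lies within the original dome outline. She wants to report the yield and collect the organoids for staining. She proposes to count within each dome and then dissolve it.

Should we let her go ahead? Yes, and I want you to see which fact settles it.

A dome count goes wrong when the growth is somewhere else. With this tumour, that can happen from roughly day 14, as cells that have left the gel produce organoids around it. Meanwhile, the cells inside can form a web and pull together into one dense cluster, which people mistake for a giant organoid. That pattern rests on little evidence, and we should not expect every donor to follow it.

Now, what did her scans cover? They covered the entire well, every week, and everything was inside the dome. She also followed separate structures as they grew, so she is not looking at a contracted web. Her proposed counting area contains the whole population.

She should therefore apply her fixed size threshold, exclude aggregates that were there at plating, and divide by the viable cells plated. She reports that number with the culture day, dissolves the domes as usual, and sends the organoids for staining.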